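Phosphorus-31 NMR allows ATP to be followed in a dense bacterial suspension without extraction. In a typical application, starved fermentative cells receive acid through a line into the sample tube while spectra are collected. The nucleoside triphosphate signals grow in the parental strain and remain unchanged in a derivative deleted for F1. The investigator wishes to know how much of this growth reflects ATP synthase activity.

An ATP signal carries no record of which reaction produced it. An unchanged spectrum may mean that the F1 deletion has also lost substrate-level phosphorylation, and a metabolically sound FO deletion can still accumulate ATP on acidification.

Therefore, prepare three tubes each of the starved parent and both deletions, for acid, blank and glucose injections. Normalise integrals to biomass and subtract the blank's change from each response. Accept a mutant as background only if glucose raises its ATP normally. The parent's acid response minus that mutant's provisionally measures synthase-dependent ATP. Otherwise, the contribution remains undetermined.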